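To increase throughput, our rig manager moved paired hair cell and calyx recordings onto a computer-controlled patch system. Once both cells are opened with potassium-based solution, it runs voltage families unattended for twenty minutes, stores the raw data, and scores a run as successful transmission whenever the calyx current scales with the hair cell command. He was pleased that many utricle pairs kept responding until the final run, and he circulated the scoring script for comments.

Make the script verify the hair cell in every run before scoring the calyx. It should require membrane charging transients on ±10 mV pulses from −100 mV, plus nonlinear activation and tail currents on larger steps, all without leak subtraction. Have it also flag symmetric calyx on/off jumps and slow time constants within about 10% of the calyx's own step relaxation.

Seals can fail unattended, after which each depolarization delivers pipette K+ to the calyx. That response scales with the command too, so the present rule could report twenty minutes of transmission from a lost cell.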